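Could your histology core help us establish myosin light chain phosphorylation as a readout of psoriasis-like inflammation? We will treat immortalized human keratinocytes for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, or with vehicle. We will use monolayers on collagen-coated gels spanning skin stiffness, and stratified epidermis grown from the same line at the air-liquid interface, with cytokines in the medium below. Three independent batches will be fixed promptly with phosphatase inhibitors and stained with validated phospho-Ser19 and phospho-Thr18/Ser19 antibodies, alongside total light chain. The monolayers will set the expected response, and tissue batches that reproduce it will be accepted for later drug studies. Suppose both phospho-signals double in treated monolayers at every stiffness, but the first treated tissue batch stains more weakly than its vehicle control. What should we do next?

Weaker phospho-staining can come from phosphate loss during handling, but prompt fixation with inhibitors makes that unlikely to affect only the treated tissue. The antibodies are validated, and the total light chain stain will show whether there is simply less protein. Poor cytokine delivery is also an unconvincing explanation, since the medium feeds the basal cells from below, and a failed exposure should leave staining near the vehicle level. Chance variation remains possible with only one batch.

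The larger uncertainty is whether tissue ought to behave like a monolayer. Doubling at every stiffness shows that the response is robust to substrate mechanics in cells attached to collagen. Most cells in stratified epidermis, however, touch no matrix. They bear tension through junctions with their neighbors and reorganize their actomyosin as they differentiate. These cytokines, particularly IL-22 and oncostatin M, disturb that differentiation. Phosphorylation could therefore fall in the upper layers, and lower the whole section's signal, even while it rises in basal cells. Sharing a cell line does not make the two systems equivalent, and the stiffness series cannot test this difference.

If the decrease is real, the acceptance rule would discard correctly responding tissues and retain those that happen to resemble monolayers, perhaps because they stratified poorly. Later drug studies would then rest on a selected, unrepresentative model. A compound that lowered phosphorylation could be scored as a rescue when it was actually pushing the tissue further from its healthy state.

The group should therefore keep this batch, drop agreement with monolayers as the acceptance criterion, and complete the other two batches unchanged. The core should measure phospho-signal relative to total light chain separately in basal and suprabasal layers, and stain adjacent sections for an independent marker of the cytokine response, such as S100A7. If inflamed tissues consistently show a decrease, that becomes the expected response for this model. One batch leaves the direction uncertain, but there is good reason to let the tissue establish it before any drug is tested.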